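When using smiFISH to locate mRNA on extracellular DNA (eDNA) fibres in unfixed Pseudomonas aeruginosa biofilms, it is natural to keep the matrix intact. Yet in mature static PAO1 biofilms, lasB probes give no signal on undigested fibres. Signal appears when you partly digest those fibres with DNase I, and it rises with dose up to 0.1 mg/mL. Infected sputum containing fibres gives some signal undigested, but much more after digestion.

Intact DNA limits probe binding, and at least some matrix RNA is complexed with eDNA, including as RNA:DNA hybrids. Digestion likely uncovers mRNA hidden in these complexes, but that isn't established, and probe binding to newly exposed single-stranded DNA remains a less likely alternative.

Make partial digestion your default:

1. For lasB, grow static biofilms for three to five days. Younger fibres show no lasB signal even after digestion. Leaving samples unfixed and unpermeabilised works.
2. Digest with 0.05–0.1 mg/mL bovine pancreatic DNase I for 30 minutes at 37°C, then rinse. At 0.1 mg/mL, expect lasB probe intensity to rise about fivefold in five-day biofilms and over tenfold in sputum, with up to about half the signal colocalising with eDNA. Fibres remain visible at that dose, though they can look fainter and more fragmented. Avoid 0.4 mg/mL, which dissolves sputum within an hour and abolishes the signal.
3. Equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C. Hybridise overnight at 37°C with primary probes pre-annealed to fluorescent FLAP oligonucleotides.
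4. Wash, stain with 2 µM TOTO-1 for 15 minutes and image, setting contrast on the fibres rather than on dead cells.

Include an undigested reference and a digested sample with sense-strand probes, imaged at the same settings. Scrambled and FLAP-only controls cannot reveal binding to the gene's own DNA. If sense probes label fibres about as well as antisense probes do, do not report the signal as mRNA.

The gain holds for lasB in mature static PAO1 biofilms and in infected sputum that contains fibres. Probes for lpdV, antB and bkDA-2 also label digested biofilm fibres, with lower colocalisation. Digestion reveals no lasB in sputum without fibres, and no fibre signal for ssrA, crcZ or 16S or 23S rRNA, which may simply be absent there. For other strains or species, flow-cell or colony biofilms, and fixed samples, start with the same digestion, but don't assume that the gain or fibre survival carries over.

Undigested samples are still right for judging native fibre structure. To look for mRNA on those fibres, partly digest them before you hybridise.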